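A tube used to screen food for bacterial genes turns yellow when DNA amplification makes it acidic enough. A weak reaction can make the right DNA without shifting the dye, and contaminated food then passes. In general, an indicator with a requirement of its own overlooks every true positive that falls short of it. The following case shows how this bears on a timetable.

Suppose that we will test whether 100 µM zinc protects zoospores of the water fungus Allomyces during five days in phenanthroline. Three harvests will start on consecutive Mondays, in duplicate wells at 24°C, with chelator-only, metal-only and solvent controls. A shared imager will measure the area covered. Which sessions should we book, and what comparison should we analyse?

The bookings depend on when area can reveal protection. A surviving spore is like the amplified DNA, and growth is like the colour change. If the chelator holds survivors still, sessions on day five alone will understate zinc's benefit, and extra replicates will only repeat the error. Hidden DNA can be put on a gel at once, whereas hidden survivors need time to declare themselves.

In at least one chytrid, added metal keeps chelator-treated zoospores alive without allowing growth. For Allomyces this is only a suspicion, which two sessions per harvest can test. Image on day five, replace all liquid with medium lacking chelator and added metal, and confirm that the spores remain. Book the second session for day nine, with a later slot in reserve for slow growth. At each time, subtract the area fraction of identically handled chelator-only wells from that of combined wells, treating wells as nested within harvests. An advantage confined to day nine would indicate a preserved ability to recover.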